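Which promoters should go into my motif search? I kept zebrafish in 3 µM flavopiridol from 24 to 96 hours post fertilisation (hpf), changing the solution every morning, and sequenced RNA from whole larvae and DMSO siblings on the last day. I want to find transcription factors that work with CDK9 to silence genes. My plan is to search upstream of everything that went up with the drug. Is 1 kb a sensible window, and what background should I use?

Best answer: A 1 kb window with expressed, GC-matched background genes is a reasonable start, but your input list matters more. Genes raised at 96 hpf need not be genes that CDK9 silences.

Despite daily dosing, phosphorylation of CDK9's target, polymerase II Ser2, can recover by then. Cdk9 protein can accumulate, and gata4 can swing from reduced to elevated. Your motifs could therefore describe compensation.

Rebuild the list before searching. Take RNA and protein from both groups a few hours after dosing, then daily. Blot for phospho-Ser2, total polymerase II, Cdk9 and a loading control, and divide treated normalised phospho-Ser2 by the same-age control value. Classify genes using the earliest RNA for which that ratio is clearly below one. You need early RNA even if the ratio stays low, since transcripts can rebound under continuing inhibition. Check promising genes genetically, confirming protein loss, because flavopiridol hits other kinases.

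Evidence on recovery is limited, so let your blots establish the timing. Meanwhile, label your list "raised after prolonged exposure, possibly compensatory".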